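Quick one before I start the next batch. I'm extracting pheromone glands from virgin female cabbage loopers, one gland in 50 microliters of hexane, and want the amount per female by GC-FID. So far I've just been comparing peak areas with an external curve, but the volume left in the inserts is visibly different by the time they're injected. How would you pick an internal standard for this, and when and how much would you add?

I'd use tridecyl acetate at 5 ng per microliter in the extraction hexane, so each gland gets 250 ng in its 50 microliters. It behaves much like the pheromone acetates and should elute between the twelve and fourteen carbon components. Adding it from the start means later evaporation barely changes the peak ratio.

Avoid dodecyl acetate, which is part of the cabbage looper blend. Run one unspiked extract to confirm that the standard's retention window is empty. If it isn't, try pentadecyl acetate, or a hydrocarbon such as hexadecane, which works but tracks adsorption losses less well.

Expect the main component to be in the hundreds of nanograms per female, and adjust the spike if your earlier runs suggest the peaks would differ more than about fivefold. Calibrate with five or so levels of authentic pheromone at the same internal standard concentration, plotting area ratio against mass ratio. The amount per female is then the fitted mass ratio times 250 ng, whatever volume remains.

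Make one spiked solution for the whole batch, keep it tightly capped, and dispense it at room temperature with a glass syringe. Remove glands after a fixed time, say 30 minutes, and never let extracts dry. Spiking your old extracts now will only recover the amount per female if none has been withdrawn or lost.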